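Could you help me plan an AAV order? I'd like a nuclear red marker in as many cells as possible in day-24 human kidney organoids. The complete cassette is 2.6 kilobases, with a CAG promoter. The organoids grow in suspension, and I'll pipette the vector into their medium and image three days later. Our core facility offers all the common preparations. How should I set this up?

Most people would worry first about packaging, but your cassette is comfortably below AAV's limit of about 4.7 kilobases.

The open question is which carrier you get from a menu of seemingly interchangeable ones. Reputations are earned in particular cells and by particular routes, and a favourite elsewhere can reach very few cells in a new setting. Here the familiar choices would be AAV2, from routine culture, and AAV9, from animal work. Expect the first to label weakly and the second perhaps invisibly, leaving you thinking that the organoids are impenetrable.

Start with AAV6, which gives fluorescence across almost the whole organoid. The evidence is limited and the reason unproven, so order AAV2 with the identical cassette for comparison. Dissociate a few siblings to count cells, then add 100,000 vector genomes per cell to intact organoids, one per well of a low-adhesion 96-well plate. At 72 hours, image them, section some to inspect the cores, and dissociate others to measure the positive fraction of live single cells against an untreated control. Let that comparison decide your large order.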